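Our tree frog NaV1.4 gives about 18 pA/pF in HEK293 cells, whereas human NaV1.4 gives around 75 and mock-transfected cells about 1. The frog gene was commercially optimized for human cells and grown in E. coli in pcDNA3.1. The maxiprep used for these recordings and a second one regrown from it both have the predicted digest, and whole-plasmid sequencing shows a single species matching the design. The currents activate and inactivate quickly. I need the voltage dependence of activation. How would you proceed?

Carry on recording with this plasmid. Some frog sodium channel genes rearrange in bacteria even after commercial optimization, and those are candidates for resynthesis with the most dissimilar DNA that encodes the same protein. That problem shows up as altered digests, deletions or mixed sequence populations. The very DNA you transfected is correct throughout and stayed correct on regrowth, so rearrangement does not explain your smaller currents. An intact frog channel can simply express less well than the human one, and your signal is well above background.

Hold the cells negative enough to relieve inactivation, for example at −120 mV, and apply depolarizing steps in 5 mV increments. Subtract leak, compensate series resistance, and use identical solutions and timing for both channels. Convert peak current to conductance with G = I/(V − Vrev), omitting points close to reversal. Normalize each cell's curve and fit a Boltzmann function for the midpoint and slope.

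Collect cells from several independent transfections, retain the mock controls, and keep verifying new preparations as you do now.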